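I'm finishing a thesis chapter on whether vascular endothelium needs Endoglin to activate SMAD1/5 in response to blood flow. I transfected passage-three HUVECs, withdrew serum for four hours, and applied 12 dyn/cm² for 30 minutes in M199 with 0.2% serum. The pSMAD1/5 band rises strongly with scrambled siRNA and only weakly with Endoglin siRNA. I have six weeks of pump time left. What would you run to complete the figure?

Blots like yours arise readily when cells are short of ligand. Shear signaling through ALK1 depends on BMP9 and BMP10 from serum, and a co-receptor that captures them counts for most when they are scarce. Multiply your serum fraction, 0.002, by roughly 0.5–15 ng/mL BMP9, and you get 1–30 pg/mL. ALK1's half-maximal response needs about 50 pg/mL, which blood comfortably exceeds.

Spend your remaining time mainly on unstarved cells, sampled early and late.

1. Bring both groups to confluence in M199 with 20% fetal calf serum, endothelial growth supplement and heparin. Leave them in it throughout, static controls included. This provides about 100–3,000 pg/mL BMP9, but test whether adding more raises the signal with your lot.
2. Use 1 and 30 dyn/cm². Condition the long high-shear slides at 2.5 dyn/cm² for an hour, followed by 5, 10 and 20 for 30 minutes apiece.
3. Collect separate slides at 30 minutes and 24 hours. Measure pSMAD1/5, with ID3 and EDN1 mRNA as support.
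4. Verify that 24-hour high-shear controls have aligned and show more KLF2 and less pSMAD1/5 than low-shear controls. The pSMAD1/5 order is the opposite in brief low-serum runs.
5. Add parallel 24-hour slides whose medium has been incubated with 50 ng/mL ALK1-Fc for 30 minutes to trap BMP9 and BMP10.
6. Retain a comparison arm starved of serum and supplement for four hours, then sheared for 30 minutes in 0.2% serum. Restore BMP9 to some slides to test whether ligand explains the difference.

Judge each knockdown against its own matched control. In 20% serum, I would expect no detectable effect at 30 minutes and increased pSMAD1/5 at 24 hours under both shears, with the trap abolishing that increase. These expectations come from limited HUVEC work without confirmation in vessels, so replicate with independent cultures. Write that Endoglin is required only if the deficit remains in rich medium.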